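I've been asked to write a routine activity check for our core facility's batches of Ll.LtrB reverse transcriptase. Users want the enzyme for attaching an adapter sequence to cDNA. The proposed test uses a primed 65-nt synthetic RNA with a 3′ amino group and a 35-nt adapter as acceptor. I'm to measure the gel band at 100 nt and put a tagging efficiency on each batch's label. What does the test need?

I could end up certifying untagged cDNA as tagged. This enzyme can hop onto another donor despite the amino group, giving products near the intended size. I can't predict how much our particular RNA will yield, if any.

So I'll run each batch with and without adapter, side by side. If the adapter-free lane is nearly blank around 100 nt, the usual intensity measurement stands. If it shows appreciable signal, I'll sequence the full reaction's band to see which cDNAs contain adapter, or label the batch's efficiency as "no more than" the measured value.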